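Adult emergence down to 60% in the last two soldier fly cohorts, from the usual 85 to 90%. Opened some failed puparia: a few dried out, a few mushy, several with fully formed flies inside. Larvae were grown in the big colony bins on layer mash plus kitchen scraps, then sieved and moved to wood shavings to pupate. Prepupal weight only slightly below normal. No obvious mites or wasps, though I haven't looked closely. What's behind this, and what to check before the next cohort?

My best bet is conditions during pupation, especially uneven moisture, though mixed symptoms don't prove one cause.

Dry shavings would explain both the shrivelled pupae and the formed flies that failed to emerge, while wet pockets or earlier deaths give mushy ones. Use 5 to 10 cm of shavings, damp but not dripping when squeezed, at 27 to 28 °C and about 70% humidity. Check whether the supply changed, and avoid cedar or treated wood.

Next comes overheating in the big bins, which can harm later development with little weight loss. Probe the centres a day or two after feeding, and the pupation boxes too. Thin the larval beds if they approach 40 °C.

Rough sieving can injure those already pupating, so sieve earlier or allow self-harvest. Insect growth regulators are also possible, so ask whether the mash contains a fly control additive such as cyromazine, especially if pupae are misshapen.

To separate these, put 100 hand-picked prepupae in the usual shavings, 100 in damp coir, and 100 sieved ones in damp coir. Recovery in both coir groups implicates the shavings, while recovery only with hand-picking implicates sieving. If all do badly, rear a shallow batch on different feed without scraps.

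Meanwhile, inspect failed puparia for pinholes and keep 30 in a jar covered with fine cloth for three to four weeks. If tiny wasps appear, clear old pupae and screen the boxes.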